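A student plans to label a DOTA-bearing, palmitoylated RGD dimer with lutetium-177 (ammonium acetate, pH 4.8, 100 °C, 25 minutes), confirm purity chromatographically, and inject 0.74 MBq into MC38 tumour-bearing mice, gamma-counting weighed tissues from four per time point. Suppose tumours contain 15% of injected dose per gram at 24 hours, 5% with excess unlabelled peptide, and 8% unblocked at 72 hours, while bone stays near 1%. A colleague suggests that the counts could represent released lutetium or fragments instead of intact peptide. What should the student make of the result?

A gamma counter detects lutetium-177 whatever it is attached to, so the question is whether released metal or fragments could produce this pattern.

Release is chemically unlikely. Once formed with heating, the lutetium–DOTA complex dissociates extremely slowly under physiological conditions, and chromatography checks for unbound metal before injection. Free lutetium also accumulates in the skeleton and stays there, so substantial release would give high or rising bone counts. Bone remains near 1%.

The blocking result addresses both possibilities. Excess peptide removes two-thirds of the tumour signal, and it would not compete with free metal or with fragments that had lost their binding motif. Small, hydrophilic DOTA-bearing fragments would also tend to leave quickly in urine. Some peptide may be digested after binding and entering cells, leaving its label trapped there, but that radioactivity was still delivered by receptor targeting and still irradiates the tumour. The 5% that resists blocking is reasonable for a palmitoylated compound, which binds albumin and lingers in blood and tumour interstitium.

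The student should therefore accept the result as evidence of specific, sustained tumour targeting, consistent with RGD binding to integrins. About 10 of the 15% of injected dose per gram at 24 hours is blockable, and a little over half of the total tumour concentration remains at 72 hours. Breakdown of the tracer does not plausibly explain this uptake.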